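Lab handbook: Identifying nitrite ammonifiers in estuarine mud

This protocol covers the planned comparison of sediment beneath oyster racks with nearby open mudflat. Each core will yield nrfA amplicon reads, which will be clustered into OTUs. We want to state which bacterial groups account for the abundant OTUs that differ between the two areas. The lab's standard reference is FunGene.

OTU names arise from matches to labeled references. In agricultural soil, plain FunGene lineages leave many abundant nrfA responders at Bacteria, and clade-labeled references leave far fewer. Mud needs checking.

1. Curate references of known clade, including environmental clones, since closer relatives may help.
2. Classify at one cutoff against FunGene and this set, with and without clade prefixes on every rank, to separate content from labels.
3. Measure errors using known sequences withheld from all three. Count clone-only matches separately, as they identify no organism.
4. Keep FunGene if it names your targets reliably. Otherwise adopt the curated set if it helps, with prefixes if they add names without more errors. If neither helps, seek closer references.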